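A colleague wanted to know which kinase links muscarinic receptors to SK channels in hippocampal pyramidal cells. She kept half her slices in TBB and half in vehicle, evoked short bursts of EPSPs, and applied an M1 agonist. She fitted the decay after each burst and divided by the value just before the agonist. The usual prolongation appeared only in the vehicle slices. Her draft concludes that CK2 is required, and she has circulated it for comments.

The conclusion does not yet follow, because the two groups probably started from different baselines. TBB alone can lengthen EPSP decay by a third or more within about twenty minutes. It does so even when apamin has blocked SK channels, possibly through NMDA receptors. An EPSP that is already stretched may barely lengthen further, even while the agonist removes about half the SK current. Dividing by the pre-incubated baseline erases the warning sign, and steady input resistance would not rule it out.

The claim should rest on apamin-sensitive current, obtained as follows.

1. Give separate slices at least an hour in vehicle, 10 μM TBB or 10 μM TMCB, a second CK2 inhibitor. Include 100–200 nM Go6976 to test PKC as the alternative.
2. Establish perforated-patch voltage clamp with 80 μg/ml gramicidin in a potassium-based internal solution. Block sodium and KCNQ currents with 1 μM TTX and 10 μM XE-991.
3. Depolarize from −50 to +10 mV for 100 ms, and measure the outward tail back at −50 mV.
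4. Collect tails at baseline, in agonist and finally in 100 nM apamin.
5. For each cell, compute the surviving SK fraction, F = (I_agonist − I_apamin)/(I_baseline − I_apamin).
6. Compare each inhibitor with vehicle, giving confidence intervals. Inhibiting a necessary kinase should bring F toward 1.

To keep the EPSP figure, she should show raw baseline time constants, wash TBB onto untreated cells for 20–30 minutes, and repeat that after apamin. Further slowing in apamin makes her apparent block inconclusive. She should also see whether TMCB agrees with TBB. Findings differ between laboratories, so she needs these checks in her own slices.

Even an unchanged F would call for careful wording. Small groups cannot exclude a partial CK2 role, and somatic tails may not reflect SK channels in spines.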